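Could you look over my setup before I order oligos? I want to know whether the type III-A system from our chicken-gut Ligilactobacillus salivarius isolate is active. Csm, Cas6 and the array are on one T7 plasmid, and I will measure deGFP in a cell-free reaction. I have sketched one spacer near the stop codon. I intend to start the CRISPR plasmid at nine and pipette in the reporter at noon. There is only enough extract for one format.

Making the effector first is customary because it improves Cascade repression, but with Csm it can abolish the very signal you are looking for. Spend your extract on reactions in which everything starts together.

Change the guides too. Even an active complex may leave fluorescence untouched when aimed near the stop codon, so order several spacers complementary to the first part of the message, at sites whose flanks cannot pair with the crRNA tag. Support for that placement is limited, and you can keep your late spacer as a comparison. Add nontargeting and template-strand controls.

Assemble 12 µL reactions containing 1 nM CRISPR plasmid, 0.5 nM reporter, 0.2 nM T7 polymerase plasmid and 0.5 mM IPTG. Load two 5 µL wells from each and read at once, continuing for 16 hours at 29°C. Subtract the mix-only background, then divide each endpoint by the nontargeting one. Use Welch's t-test across three independent runs, expecting the template-strand ratio to remain about one.

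Should every guide fail, the question is still open, and further early targets are your next move.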